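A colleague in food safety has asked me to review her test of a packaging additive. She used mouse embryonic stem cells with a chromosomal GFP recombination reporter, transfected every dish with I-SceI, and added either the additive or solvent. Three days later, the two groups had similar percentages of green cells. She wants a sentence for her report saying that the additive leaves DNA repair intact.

I cannot write that yet. A chemical that lights up the reporter without I-SceI could conceal a fall in repair, however many dishes she runs. I have no evidence that this one does, so I will request additive and solvent dishes without nuclease, matching dose and duration. Equal backgrounds would justify her comparison. An appreciable rise would confound it, and subtraction would be only approximate. We would then measure repair of pre-cut, non-replicating plasmids against intact versions under each treatment, remembering that plasmids give only indirect evidence about chromosomes.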